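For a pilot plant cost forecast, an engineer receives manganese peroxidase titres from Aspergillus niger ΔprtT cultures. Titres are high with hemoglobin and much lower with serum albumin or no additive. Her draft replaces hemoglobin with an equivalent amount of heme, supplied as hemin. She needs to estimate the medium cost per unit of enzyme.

Question 1. Which assumption could ruin the forecast?

She assumes hemin preserves the titre, yet it may add nothing. Albumin reproduces little of hemoglobin's benefit even when heme is sufficient.

Question 2. What else should she price?

She should price 5 g/L soy protein and 7.5 g/L skim milk. Both lack heme and can match hemoglobin, even in ΔprtT cultures.

Question 3. Which titres should she use?

Laboratories' findings conflict, so she should measure her own, comparing both proteins with hemoglobin, fresh hemin and no additive, then divide each medium's cost per litre by its titre.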